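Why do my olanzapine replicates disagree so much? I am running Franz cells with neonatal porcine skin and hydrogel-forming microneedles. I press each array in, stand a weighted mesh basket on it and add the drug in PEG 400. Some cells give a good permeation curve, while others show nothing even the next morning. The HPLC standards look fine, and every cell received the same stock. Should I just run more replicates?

Your blank cells probably lost insertion. A loose basket can let needles lift before skin water swells them, and PEG 400 cannot do that job. Look for unswollen needles above an imprint.

Change the mounting before repeating. Surround the inserted array with a 0.5 mm spacer for swelling room, lay a rigid open steel grid across it, and clamp both between donor and receiver. Add the solution last. The grid keeps the needles down while liquid reaches the backing. These dimensions have had little testing, so confirm that your needles end up swollen and embedded.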